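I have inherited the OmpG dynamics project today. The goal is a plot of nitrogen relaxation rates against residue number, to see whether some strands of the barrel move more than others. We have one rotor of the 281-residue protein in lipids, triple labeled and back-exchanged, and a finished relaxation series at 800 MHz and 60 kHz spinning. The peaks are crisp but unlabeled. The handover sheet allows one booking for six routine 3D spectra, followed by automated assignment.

Each peak in those spectra arises when magnetization passes through a carbon and is read out on an amide. Carbons are therefore grouped only by amide position, which becomes ambiguous with this many residues. I might identify just a quarter of the chain, too little for comparing strands.

I will enlarge the booking now to include one full linking pair, which could double that fraction. After (H)CANH and brief sensitivity tests, I will choose 4D (H)COCANH and (H)(CO)CACONH if affordable, since they match CO and CA jointly. My alternative is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which reach neighboring nitrogens directly.

All eight lists will go into FLYA, with tolerances of 0.07 ppm for protons and 0.4 ppm otherwise. I will keep shifts agreeing in at least eight of ten runs and inspect every stretch before attaching rates.

The doubling is thinly documented, so I will rerun subsets of the lists. At the plateau I will extend manually, as further spectra should add little. Residues made invisible by motion will remain gaps in my plot.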